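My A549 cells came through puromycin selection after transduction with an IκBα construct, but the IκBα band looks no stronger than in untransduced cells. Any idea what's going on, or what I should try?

Your construct may well be working. IκBα is stable when bound to NF-κB but rapidly degraded when free, and inhibiting NF-κB reduces endogenous IκBα transcription, so total levels can barely change and might even fall. Judge the cells by transgenic protein and pathway inhibition.

Blot for the tag, if there is one. A weakened endogenous band beneath the tagged one on your IκBα blot also suggests activity. Treat both lines with 10 ng/mL TNFα for 0, 15, 30 and 60 minutes. The S32A/S36A super-repressor should persist while endogenous protein disappears, and p65 should stay cytoplasmic. Wild-type protein still degrades, so switch to the mutant if you need a firm block. Check that your antibody recognises your version.

Otherwise, suspect resistant cells with little expression, especially if puromycin resistance has its own promoter. Run transgene-specific RT-qPCR and confirm that your dose kills untransduced cells. If transcript is low, sequence the plasmid and retransduce, ideally with an EF1α-driven IκBα-IRES-puro vector.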